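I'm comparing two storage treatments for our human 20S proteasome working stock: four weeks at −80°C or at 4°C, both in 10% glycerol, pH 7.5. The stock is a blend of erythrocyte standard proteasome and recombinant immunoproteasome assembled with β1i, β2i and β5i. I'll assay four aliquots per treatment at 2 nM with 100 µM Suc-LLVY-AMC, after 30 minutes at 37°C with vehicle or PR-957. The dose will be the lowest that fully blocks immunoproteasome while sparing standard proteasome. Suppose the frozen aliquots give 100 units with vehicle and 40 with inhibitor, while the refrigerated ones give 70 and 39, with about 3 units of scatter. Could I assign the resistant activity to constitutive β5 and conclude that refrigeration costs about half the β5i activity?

Your subtraction gives 60 units of sensitive activity after freezing and 31 after refrigeration, so what matters is which sites those units belong to. PR-957 entering a standard particle meets β5, which it attacks much less readily than β5i. Too much drug would blur that distinction, but you are choosing the dose to block one preparation and spare the other. Hybrid particles would complicate the assignment in a tissue extract, but yours were assembled separately, and mature 20S cores don't readily swap catalytic subunits.

Could the substrate be reporting other sites? β1i can cleave after hydrophobic residues, but Suc-LLVY-AMC turnover is dominated by β5 and β5i, and your dose leaves no immunoproteasome activity in the resistant fraction. A contaminating protease could contribute there, though nothing you describe points to one. Nor should the drug be used up, since 2 nM proteasome offers at most 4 nM of β5i sites, below typical working doses.

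Next I wonder whether four weeks in the cold could leave β5i active but harder to inhibit. That would move activity into the resistant fraction, which instead stays at 39 against 40. You would need a coincidentally matching loss of β5 to hide it. General adsorption or a pipetting shortfall should likewise lower both fractions. Storage could alter the gate through which the peptide enters rather than damage the active site, but that would still be a loss of measured activity, which is all you are claiming.

The scatter is also small enough. Treating 3 units as the standard deviation among four aliquots, each subtraction has a standard error of about 2 units, against a gap of 29.

So yes, with those results I would confidently assign the resistant activity to constitutive β5 and conclude that refrigeration costs about half the β5i activity relative to storage at −80°C.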